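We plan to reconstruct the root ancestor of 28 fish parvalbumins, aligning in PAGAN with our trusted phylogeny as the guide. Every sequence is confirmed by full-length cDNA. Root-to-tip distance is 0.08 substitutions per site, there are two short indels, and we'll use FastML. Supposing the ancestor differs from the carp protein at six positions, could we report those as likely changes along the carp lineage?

Faulty gene models would be most people's first concern, but your cDNAs dispose of that.

What catches my eye is that you are giving an approximate method better information and then relying on just one part of its output. An improvement in most places can conceal a loss in that one. With PAGAN, simulations indicate that the correct guide tree can worsen the root while helping other nodes, for unknown reasons.

That requires a difficult alignment, however, with something like one substitution per site from root to tip and frequent indels. Your family has less than a tenth of that divergence and only two gaps to place. Under such conditions aligners usually perform alike, and the guide tree has very little to influence.

So run PAGAN with your phylogeny as planned, and reconstruct from the untrimmed alignment on the same tree. You could report the six differences as inferred changes, with their posterior probabilities as usual.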